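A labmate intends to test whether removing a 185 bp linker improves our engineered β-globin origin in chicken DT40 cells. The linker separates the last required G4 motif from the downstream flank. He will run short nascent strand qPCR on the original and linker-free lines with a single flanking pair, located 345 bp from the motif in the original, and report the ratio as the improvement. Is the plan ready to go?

He needs one more primer pair. Removing the linker brings his amplicon to 160 bp from the motif, and in DT40 cells a shift of this size makes a shortened β-globin origin read roughly twice as strong. His ratio would count that as improvement.

For the linker-free line, he should place an amplicon about 185 bp further into the flank, back near 345 bp, which removes most of the apparent gain. After calibrating each pair on its own line's genomic DNA, he should calculate the ratio from those two equally distant amplicons.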